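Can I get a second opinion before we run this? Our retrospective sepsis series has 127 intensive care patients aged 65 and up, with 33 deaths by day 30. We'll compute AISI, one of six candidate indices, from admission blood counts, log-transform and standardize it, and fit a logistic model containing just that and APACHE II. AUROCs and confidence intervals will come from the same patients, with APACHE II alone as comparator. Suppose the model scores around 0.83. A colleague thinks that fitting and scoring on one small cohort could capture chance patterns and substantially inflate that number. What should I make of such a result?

An AUROC measures how often a patient who died is ranked above one who survived, so it responds both to real prognostic information and to any noise the fit captures. Your colleague's mechanism exists, but two coefficients fitted to 33 deaths leave little room for it. Only the relative weight of the two predictors affects the ranking. I would roughly expect optimism of 0.01 to 0.02, perhaps slightly more if AISI is chosen as the best of six correlated indices. That is much smaller than the sampling uncertainty of roughly 0.08 either way.

The other source of the same signal is APACHE II. If AISI carried no information, the combined model would score about the same as APACHE II alone, usually a shade higher, and that could itself be near 0.83. Your comparator addresses this. If both predictors were useless, you would expect something in the mid to high 0.5s.

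I would take 0.83 as good discrimination in this cohort, probably about 0.81 to 0.82 after correction, and go ahead. Bootstrap the fit, including any selection among indices, to report the corrected value. Judge AISI's contribution by a likelihood ratio test and the gain over APACHE II, bearing in mind that performance in other hospitals still needs external validation.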